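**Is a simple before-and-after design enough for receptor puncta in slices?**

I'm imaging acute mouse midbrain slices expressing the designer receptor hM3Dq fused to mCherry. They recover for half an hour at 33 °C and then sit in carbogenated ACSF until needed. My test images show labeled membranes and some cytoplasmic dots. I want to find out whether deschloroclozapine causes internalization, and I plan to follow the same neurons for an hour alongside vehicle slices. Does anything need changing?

Your design is fine, and you can keep your recovery routine.

The time to change it is when the tissue contains an agonist for your receptor. With NTSR1, for instance, slicing probably releases native peptide that pulls receptors inside before anyone looks. Holding those slices in a reversible antagonist until imaging helps preserve the surface pool.

You are using hM3Dq, though, which was engineered to be essentially insensitive to acetylcholine, its parent receptor's transmitter. Its agonist arrives only when you add it, so a blocker would have no native activation to prevent.

Let each slice settle in warm, flowing ACSF, take a z-stack, then wash in deschloroclozapine and repeat the stack every 15 minutes. Keep acquisition settings and spot thresholds fixed, and score the images blind. Calculate the change from each slice's own starting value, then compare it with vehicle slices imaged on the same schedule. Swap out drug-exposed tubing between runs.

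Some resting dots are common with mCherry fusions, and your initial stack accounts for them.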